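Seizures can arrive weeks after a mouse's dentate gyrus is made to express a slow calcium indicator strongly. The indicator raises the excitability of the neurons it reports on, possibly by buffering calcium, and early and final checks can both look fine.

My other reading was on SiR-actin, a stain used to follow the shapes of live cells. It can make HeLa cells bulge into blebs, probably by stabilising actin filaments, even while they divide on schedule. In both, the means of observation changes the thing observed, and a reassuring routine check misses it. Now for my own job.

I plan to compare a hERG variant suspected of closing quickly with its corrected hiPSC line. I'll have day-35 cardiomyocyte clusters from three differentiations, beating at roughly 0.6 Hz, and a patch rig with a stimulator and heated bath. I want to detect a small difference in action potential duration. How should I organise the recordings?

My instinct is to equalise rate by pacing, but then the stimulator becomes my indicator, acting on both lines, and tidy traces become my false reassurance. The resemblance is only one of pattern. What is known for these cells is that pacing can mask a duration difference, probably because the pulse arrives before the variant has drifted to a more depolarised starting voltage. I could wrongly call the variant silent.

There is no gentler probe to swap in, so I'll prespecify both spontaneous and paced duration at 90% repolarisation, correcting for two tests. I'll begin with 1–2 minutes unstimulated and without holding current, averaging at least ten beats for duration, cycle length, upstroke velocity and take-off voltage. The most negative diastolic voltage alone could miss the effect. Then I'll pace at 1 Hz, going slower where possible and logging capture, because faster rates selectively lose long-duration clusters.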